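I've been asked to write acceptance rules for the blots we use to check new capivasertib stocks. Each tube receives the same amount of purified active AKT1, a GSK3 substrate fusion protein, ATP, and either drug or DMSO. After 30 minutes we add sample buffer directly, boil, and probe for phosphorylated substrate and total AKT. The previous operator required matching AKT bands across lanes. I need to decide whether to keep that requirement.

Could the drug itself give me a weaker AKT band? It can in living cells exposed for many hours, where ATP-competitive inhibitors sometimes lower AKT abundance and a demand for constant AKT would reject successful treatments. These tubes, however, hold a fixed amount of purified enzyme for half an hour. They have no cellular machinery to make or remove protein, so the AKT I add should be the AKT I detect.

I will keep the requirement. A faint AKT band here points to a pipetting, recovery or transfer problem, and a tube short of enzyme could look falsely inhibited.

I will set the AKT tolerance from replicate DMSO reactions and repeat any sample outside it. A tube without enzyme will supply the background, and I will make sure both the reaction and the detection are in their linear ranges. After background subtraction, percent inhibition is 100 × (1 − drug signal/DMSO signal), using the phosphorylated substrate band.

A new stock passes if the AKT bands match and its inhibition agrees with our reference stock across a short dilution series.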